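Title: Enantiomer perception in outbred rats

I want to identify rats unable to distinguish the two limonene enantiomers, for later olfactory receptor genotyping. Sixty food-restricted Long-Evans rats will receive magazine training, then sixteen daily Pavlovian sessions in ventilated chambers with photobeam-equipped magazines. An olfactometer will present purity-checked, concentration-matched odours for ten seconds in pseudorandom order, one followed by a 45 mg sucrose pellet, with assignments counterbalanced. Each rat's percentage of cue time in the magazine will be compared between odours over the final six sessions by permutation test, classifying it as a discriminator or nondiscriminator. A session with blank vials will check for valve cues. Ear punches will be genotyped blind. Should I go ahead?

The photobeam records a head in the food magazine, so I need to consider how faithfully that reports what a rat can smell. False discrimination seems reasonably controlled. Purity checks and concentration matching limit chemical shortcuts, counterbalancing handles odour preferences, ventilation limits carryover, and blank vials test the valves. Since the pellet follows the cue, its delivery should not contaminate the score.

The harder question is whether a rat with normal perception could spend equal time in the magazine during both odours. Here the pellet arrives whatever the animal does. Outbred rats differ considerably in how they express Pavlovian learning: some approach the food site, while others approach the cue. A rat that recognises the rewarded enantiomer might spend those ten seconds sniffing the odour inlet and collect its pellet afterwards. A diffuse odour probably attracts less of this sign-tracking than a lever would, but an inlet can provide a target, and even a few such rats could outnumber the truly insensitive ones.

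Equal scores could also come from a rat that checks the magazine during any odour, since errors cost almost nothing. Sixteen sessions help slow learners but need not remove either habit, and the permutation test cannot explain an absent difference. Because response styles are partly heritable, even blind genotyping could end up comparing learning traits rather than perception.

I would go ahead only with the Pavlovian stage treated as a screen, adding one confirmation step before assigning phenotypes. Apparent nondiscriminators would take a two-choice task in which reward requires the correct response, first with an unrelated odour pair and then with the enantiomers. Only rats that master the control pair yet remain near chance on limonene would keep the label. I am confident the present design risks misclassifying rats that can smell the difference, though I cannot say how many.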